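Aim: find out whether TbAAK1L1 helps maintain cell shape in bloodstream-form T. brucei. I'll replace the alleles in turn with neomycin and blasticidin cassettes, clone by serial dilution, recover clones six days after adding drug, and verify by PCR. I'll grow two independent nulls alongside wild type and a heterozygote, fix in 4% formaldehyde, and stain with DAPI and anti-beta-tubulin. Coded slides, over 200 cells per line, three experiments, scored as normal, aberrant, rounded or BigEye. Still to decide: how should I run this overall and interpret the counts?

If both nulls show more misshapen cells than wild type, the obvious reading is that TbAAK1L1 helps maintain shape.

Could the clones instead have changed during selection? Six days is roughly twenty generations per round, so adaptation is possible. However, selection favours faster growth, which would tend to soften a defect, and rounded or BigEye cells are usually at a disadvantage. An unrelated change would have to arise in both independent nulls, or be inherited from their heterozygous parent, where it should also be visible. That makes it an unlikely source of a shared phenotype.

I'll use early-passage cultures at matched mid-log density, below about a million cells per ml, and fix them together. I'll compare category percentages using the three experiments as replicates, reporting each clone separately. Excess BigEye cells would point to impaired endocytosis, while normal counts would mean that the protein is dispensable for shape under these conditions.

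The design stands. A reproducible excess in both nulls, with a near-normal heterozygote, supports a role in maintaining shape.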